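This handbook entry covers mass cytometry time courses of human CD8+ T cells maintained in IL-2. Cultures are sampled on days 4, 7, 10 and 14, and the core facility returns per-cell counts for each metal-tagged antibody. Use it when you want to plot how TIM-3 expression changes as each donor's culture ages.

Most people would simply add TIM-3 to the surface cocktail, but late effectors can retain it internally, making rising expression look like a decline.

1. Surface-stain two aliquots, then fix and permeabilize both, so handling matches.
2. Restain one with the same anti-TIM-3 conjugate to capture total protein, titrating against negative cells to limit nonspecific binding.
3. Plot background-subtracted surface and total signals separately, relative to day 4, because their trends may diverge.
4. Immunoblot whole-cell lysates, because this adaptation is unvalidated.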